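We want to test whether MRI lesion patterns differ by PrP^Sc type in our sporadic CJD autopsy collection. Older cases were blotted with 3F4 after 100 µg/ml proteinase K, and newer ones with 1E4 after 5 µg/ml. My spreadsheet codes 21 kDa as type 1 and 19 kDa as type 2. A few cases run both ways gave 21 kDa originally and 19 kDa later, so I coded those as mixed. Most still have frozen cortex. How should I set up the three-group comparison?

Repair the group labels before analyzing the scans. With 1E4 at 5 µg/ml, a 19 kDa band can come from type 1 or from mainly protease-sensitive abnormal PrP, because underdigestion can reduce the apparent fragment size. Your type 2 group may therefore contain type 1 patients, and your mixed cases could all be plain type 1. Adding protocol as a covariate would not tell you which labels are wrong.

1. Keep the stringent 3F4 assignments, provided their controls were sound. This returns the "mixed" cases to type 1 pending retesting.
2. Recode every case with only the newer blot as undetermined, retaining its band size, antibody and digestion details.
3. Retest both sets of doubtful cases, blind to the imaging. Use equal aliquots at 0, 5, 10, 25, 50 and 100 µg/ml proteinase K for 60 minutes at 37 °C. Carry type 1, type 2 and non-CJD controls through every dose, on paired 1E4 and 3F4 blots.
4. Score only where those controls yield 21 kDa, 19 kDa and no signal, respectively. This generally takes 50 µg/ml or more.
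5. Code type 2 when 19 kDa endures and 3F4 confirms it, and type 1 when it yields to 21 kDa. Reserve suspected mixed status for cases retaining both bands.
6. Set aside cases that fade near 25 µg/ml and are negative with 3F4. Examine them for protease-sensitive PrP^Sc, for example by phosphotungstate enrichment with and without digestion beside non-CJD brain, and sequence PRNP. Also separate any with a five-step 1E4 ladder, which suggests variably protease-sensitive prionopathy.
7. Compare MRI patterns among the verified groups, accounting for codon 129 genotype, and state how many cases stayed untyped.

Do not apply a correction factor to cases without tissue. The artifact has been seen in too few brains to supply an error rate, and only retesting will show how much it affects your collection.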